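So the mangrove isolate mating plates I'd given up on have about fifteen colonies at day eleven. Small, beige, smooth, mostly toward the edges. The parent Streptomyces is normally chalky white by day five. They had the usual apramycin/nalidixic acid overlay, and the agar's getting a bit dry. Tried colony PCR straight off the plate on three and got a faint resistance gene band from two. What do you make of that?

They could be surviving E. coli donor or real exconjugants. Late colonies at the edges suggest thin overlay coverage, and donor cells or leftover plasmid on the plate would explain the faint bands. But magnesium or calcium added to mating agar can leave exconjugants of some isolates smooth, creamy and nonsporulating, so check them before the agar dries further.

- Touch several with toothpicks and examine wet mounts. E. coli shows rods, while Streptomyces is filamentous even when bald or soft.
- Restreak anything filamentous twice on fresh apramycin (50 µg/ml) and nalidixic acid (25 µg/ml) beside the parent, without added magnesium or calcium. Escapes won't regrow, and the chalky look should return if the salts were responsible.
- Repeat the PCR on extracted DNA, adding an E. coli specific reaction to exclude carryover. If the vector integrates, amplify both junctions too.

If they're all donor, repeat the mating with fresh nalidixic acid, spread the overlay right to the rim, and bag the plates so they last two weeks. Run casein starch agar beside your usual medium, since the agar can decide whether an isolate gives any exconjugants.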